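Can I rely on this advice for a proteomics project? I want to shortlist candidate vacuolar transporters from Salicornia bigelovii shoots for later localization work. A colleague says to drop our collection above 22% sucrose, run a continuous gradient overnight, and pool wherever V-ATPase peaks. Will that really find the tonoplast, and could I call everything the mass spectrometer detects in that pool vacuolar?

Yes, it will find the tonoplast, but detection in the pool won't by itself make a protein vacuolar. The gradient gives tonoplast a distinct profile and yields enriched fractions that still contain some other membranes.

Expect the peak at 26–31% sucrose, estimated at 1.12 g/mL. Your present cutoff is about 1.09 g/mL, so it risks excluding much of the very membrane you want to catalog. The reason for the dense banding is unresolved, but tracking the marker works regardless.

Use sucrose to bring the homogenization medium to the osmolality of the shoot sap, and collect microsomes at 100,000 × g. Run them on a 20–45% gradient at 100,000 × g and 4°C for 14 hours. Split it into twelve 2 mL fractions, record refractometer readings, and probe for V-ATPase, plasma membrane H⁺-ATPase and PsbA. Calculate how much of the total V-ATPase each fraction contains, since equal-protein lanes show only enrichment.

Submit the pooled V-ATPase peak along with samples of the two contaminant peaks, and shortlist the transporters whose abundance follows V-ATPase.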